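Equal treatment can make an unequal test, because different things work best under different conditions.

Take lipid A, which microbiologists detach from a bacterial surface molecule by heating in weak acid. An hour can be ample for several strains and release very little from another, possibly because its core sugars differ. The lipid is there, but the routine treatment under-recovers it.

Or take sensors that use short DNA strands, which change shape on catching a target. A strand can give no signal at one temperature and a clear one at another, probably because its resting shape changes. A single-temperature screen throws that working strand away.

Each time, the candidate gets blamed for a mismatch with the test. Now let's turn to cell biology.

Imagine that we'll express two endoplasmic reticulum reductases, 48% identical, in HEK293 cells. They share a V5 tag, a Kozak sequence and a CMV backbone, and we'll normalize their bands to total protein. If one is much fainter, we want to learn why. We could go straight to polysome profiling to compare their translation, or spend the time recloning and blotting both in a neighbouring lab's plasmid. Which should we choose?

What has never varied here? Both sequences meet just one backbone, our counterpart of the acid treatment and the screening temperature. Whichever fits it worse will look deficient. Polysome profiling might even show a real difference, which we would wrongly treat as intrinsic to that reductase. We can't simply turn a dial as those other fields do, nor predict which backbone will help.

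So we reclone. Keeping the vector constant doesn't cancel its effect, and a large gap can disappear in another. The evidence is limited, but points tentatively to the 5′ untranslated region, so make sure that the borrowed plasmid differs there. Carry over the tags and Kozak sequences, run all four constructs from two preparations each, and check the bands with lysate dilutions. Then compare the reductases' ratio across vectors, and save the mechanistic work for a gap that appears in both.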